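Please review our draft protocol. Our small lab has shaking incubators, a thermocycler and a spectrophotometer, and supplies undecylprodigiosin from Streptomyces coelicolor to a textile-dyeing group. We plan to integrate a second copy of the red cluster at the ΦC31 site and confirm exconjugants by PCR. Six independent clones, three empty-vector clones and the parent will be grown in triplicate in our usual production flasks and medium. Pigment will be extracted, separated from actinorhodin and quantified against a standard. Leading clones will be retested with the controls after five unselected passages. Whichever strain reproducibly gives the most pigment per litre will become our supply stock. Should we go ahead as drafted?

Your first opportunity to lose something is during transfer, because a cluster this large can rearrange, and a junction PCR does not prove that every gene arrived intact. The construct could also recombine with the native red cluster or enter a secondary attachment site. However, you have six independent clones and are selecting on pigment output, so a defective clone will simply rank poorly. Integration at the ΦC31 site can itself alter antibiotic production, which your empty-vector clones and parent will reveal.

During growth, extra pigment synthesis could drain precursors or reduce biomass. Measuring per litre in your usual flasks and medium includes that cost in the quantity you actually need. Streptomyces cultures vary appreciably between flasks, but triplicates and a retest make a lucky winner unlikely to hold its place.

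At harvest, undecylprodigiosin stays largely with the mycelium, so recovery depends on extracting the cells. You already supply this pigment, and a second cluster gives little reason to expect it to move into a different fraction. Actinorhodin could inflate the absorbance, but you separate it before reading against a standard. Losses in that separation should be broadly shared across strains. The related cyclic prodiginine will accompany the product, as it already does in material from your parent strain.

Finally, the duplicated sequence could be lost, or low producers could take over once selection is removed. Five unselected passages followed by comparison with the controls test that directly. The parent also remains eligible, so you keep your present strain if none of the engineered ones reproducibly beats it.

I see little risk that this design would leave you with a worse supply stock. Go ahead as drafted.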